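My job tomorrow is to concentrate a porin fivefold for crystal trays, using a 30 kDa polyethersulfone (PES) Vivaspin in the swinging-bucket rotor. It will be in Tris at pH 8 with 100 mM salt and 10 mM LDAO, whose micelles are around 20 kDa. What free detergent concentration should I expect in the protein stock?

The tempting answer rests entirely on something being lighter than a filter's rating. Such ratings don't reliably sort additives into those that pass and those that stay. If I write down 10 mM and LDAO accumulates, I could blame oily drops on the precipitant.

Micelle mass against cutoff is no predictor, and the reason remains open. The device matters: dilute DDM passes 50 kDa PES but accumulates on 30 kDa PES or 50 kDa regenerated cellulose. So does the starting concentration. On my device, LDAO's empirical retention factor is zero at 0.5 mM, but about 0.75 at 10 mM.

I therefore expect 10 × [1 + 0.75 × (5 − 1)], or roughly 40 mM. That factor is thinly supported, so I'll spin buffer first and assay feed, retentate and filtrate before setting any trays.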